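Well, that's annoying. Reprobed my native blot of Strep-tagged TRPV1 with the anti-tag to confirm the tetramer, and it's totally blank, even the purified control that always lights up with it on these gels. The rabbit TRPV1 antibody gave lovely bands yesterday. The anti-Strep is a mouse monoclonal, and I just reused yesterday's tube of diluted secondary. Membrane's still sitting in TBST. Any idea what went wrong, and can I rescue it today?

Yesterday's secondary would have been anti-rabbit, which won't detect your mouse anti-Strep. That explains the blank control too, and you should be able to rescue it today because the primary is probably still bound.

1. Rinse in fresh TBST, without stripping.
2. Add fresh anti-mouse secondary in blocking buffer at your usual dilution (typically 1:5,000 to 1:10,000 for HRP) for an hour at room temperature.
3. Wash three times for 10 minutes and image.

If the purified control stays blank, repeat the anti-Strep for one to two hours, then the anti-mouse, and use fresh substrate.

If you didn't strip between probes, yesterday's rabbit antibody should have lit up again, so the reused secondary or substrate may also have failed. In that case, use fresh substrate from the start.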